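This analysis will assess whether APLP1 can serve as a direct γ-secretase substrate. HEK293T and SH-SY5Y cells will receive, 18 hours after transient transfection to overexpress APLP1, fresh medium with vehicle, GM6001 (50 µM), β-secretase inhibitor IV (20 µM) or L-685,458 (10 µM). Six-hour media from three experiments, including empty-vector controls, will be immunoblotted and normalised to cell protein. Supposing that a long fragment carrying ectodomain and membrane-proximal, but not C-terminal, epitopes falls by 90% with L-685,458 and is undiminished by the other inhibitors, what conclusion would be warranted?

Let's draw the two routes. Ordinarily, a sheddase removes the ectodomain and γ-secretase then cuts the remaining stub. The shed ectodomain appears whether or not γ-secretase works, and the second cut releases only a small peptide. If γ-secretase instead cuts intact APLP1, we get a long soluble piece that keeps the ectodomain and membrane-proximal region, lacks the C-terminus, and depends on γ-secretase alone. That matches our band. Full-length protein from debris or vesicles would retain its C-terminal epitope.

Could overexpression have forced this route by swamping the sheddases? It could certainly increase the fraction of APLP1 taking it, and would matter greatly if we were estimating its physiological share. But we are asking whether APLP1 can be a direct substrate. Extra substrate provides more encounters with the enzyme, which must still accept a protein with its ectodomain attached. Even cleavage detectable only at high expression would demonstrate that capacity.

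Could L-685,458 remove the band some other way? It also inhibits some signal peptide peptidase family members, but those prefer type II membrane segments, whereas APLP1 is type I, the orientation γ-secretase uses. General toxicity or secretory failure would have to cut release tenfold within six hours, which is unlikely, and the conventionally shed APLP1 on the same blots offers a check. Because we changed the medium at dosing, little previously released fragment carries over.

We can conclude that, in these overexpressing cells, APLP1 can be cleaved directly by γ-secretase, without prior metalloprotease or β-secretase shedding, to release a long soluble fragment. The retained epitopes and inhibitor pattern support that reading together. The exact cleavage site and the route's contribution at endogenous levels remain separate questions.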